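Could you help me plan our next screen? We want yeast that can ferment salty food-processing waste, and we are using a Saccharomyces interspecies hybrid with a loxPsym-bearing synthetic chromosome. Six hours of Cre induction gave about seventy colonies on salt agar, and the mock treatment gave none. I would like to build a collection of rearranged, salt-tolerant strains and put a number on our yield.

Most people would count every survivor as rearranged, given that empty mock plate. However, induction favors cells that escape recombination, and they might be your majority. Evidence is limited, so measure this in your hybrid.

In a ura3 leu2 background, add a reporter that Cre heritably inverts from Ura+ to Leu+. Select on leucine-free agar with just enough salt to stop the parent. Then test random colonies by PCR across loxPsym sites and sequence some negatives. Report p + (1 − p)q with counts and uncertainty, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives.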